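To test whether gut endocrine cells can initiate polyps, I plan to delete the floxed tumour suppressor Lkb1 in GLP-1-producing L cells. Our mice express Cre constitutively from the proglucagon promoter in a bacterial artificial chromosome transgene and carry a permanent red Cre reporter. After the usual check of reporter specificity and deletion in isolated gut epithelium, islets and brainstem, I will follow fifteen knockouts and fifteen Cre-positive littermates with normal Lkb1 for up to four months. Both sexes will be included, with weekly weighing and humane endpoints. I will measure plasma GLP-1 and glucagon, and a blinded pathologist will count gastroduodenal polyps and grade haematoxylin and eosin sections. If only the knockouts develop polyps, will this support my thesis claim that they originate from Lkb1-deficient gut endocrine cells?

Proglucagon is also expressed in pancreatic alpha cells and brainstem neurons, so deletion there could affect the gut indirectly. Altered secretion could matter too, since GLP-2, released alongside GLP-1, stimulates intestinal growth. However, a circulating growth signal should mainly cause diffuse mucosal thickening, and your hormone measurements would flag a large change. Cre toxicity is even less troubling, because your control littermates also carry Cre.

The harder question is which cells in the gut wall lose Lkb1. Constitutive Cre permanently records even brief embryonic promoter activity, and a transgene can be active outside its intended lineage. Your check of isolated epithelium discards the fibroblasts and smooth muscle underneath, so it would look clean even if some of those cells had recombined.

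That omission matters for this particular gene. Lkb1 loss in gut mesenchyme is sufficient to produce Peutz-Jeghers-type hamartomas, especially around the stomach and pylorus, with mutant stroma driving overgrowth of genetically normal epithelium. A few recombined stromal founders could therefore expand into polyps found only in knockouts, exactly as your hypothesis predicts. Mature L cells, by contrast, rarely divide and are continually replaced, making them less likely founders. Haematoxylin and eosin sections would show the architecture of a polyp without revealing which compartment carried the deletion.

So knockout-only polyps would not by themselves support an endocrine origin. I am confident of that gap, although stromal recombination in your line remains a risk rather than a certainty. Run the cohort, but use your red reporter on intact gut wall and polyp sections, including the earliest lesions, co-stained for epithelial, endocrine, fibroblast and smooth muscle markers. Then test for Lkb1 deletion separately in polyp stroma and epithelium, because the reporter and the target gene need not recombine together. Expanded red, deleted stroma beneath largely unlabelled epithelium would point to a mesenchymal origin, whereas deletion confined to the endocrine lineage and its descendants would give your thesis claim real support.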